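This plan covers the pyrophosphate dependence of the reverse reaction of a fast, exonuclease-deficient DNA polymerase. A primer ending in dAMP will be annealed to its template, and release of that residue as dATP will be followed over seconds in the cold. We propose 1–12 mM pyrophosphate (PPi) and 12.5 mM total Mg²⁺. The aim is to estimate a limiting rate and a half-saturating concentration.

The top of this range exceeds the solubility of Mg-PPi, roughly 5 mM, and nearly equals the total magnesium. Premixing would invite precipitation, but truncating the series could sacrifice the points that define the limiting rate. For exonuclease-deficient T7 DNA polymerase E514Cou with thioredoxin at 4 °C, a magnesium start gives rates on a single hyperbola up to 12 mM without correction. The fresh mixture probably stays dissolved long enough for the reaction to finish. That behavior is established for only one variant, substrate, buffer and temperature, so we will start from the same procedure and verify it.

1. Label the primer's 3′-terminal dAMP with ³²P and form the enzyme–DNA complex.
2. Confirm that PPi does not bind the enzyme without metal. Add Mg²⁺-free PPi for final concentrations of 1–12 mM.
3. Prepare enzyme-free copies of the 12 mM PPi reaction with 12.5 and 20 mM Mg²⁺, matched in ionic strength. Time their clouding at the assay temperature. A delay of about 30 seconds is only a rough guide.
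4. Start each reaction by adding Mg²⁺ to 12.5 mM together with 20 µM unlabeled dATP, which restricts it to one round.
5. Quench timed samples with 0.3 M EDTA before clouding begins. If the reaction is too slow for that window, stay below the solubility limit.
6. Quantify labeled dATP by thin-layer chromatography and fit each time course to y = A(1 − exp(−kt)).
7. Measure the rate at 12 mM PPi in both magnesium conditions from step 3. This is needed even if the titration looks ideal, since declining free Mg²⁺ could contribute to a plateau.

A difference between those two rates will send us back to repeat the titration at constant free Mg²⁺. Given agreement, we will leave all rates unscaled, fit k = kmax[PPi]/(K + [PPi]), and report apparent values of kmax and K.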